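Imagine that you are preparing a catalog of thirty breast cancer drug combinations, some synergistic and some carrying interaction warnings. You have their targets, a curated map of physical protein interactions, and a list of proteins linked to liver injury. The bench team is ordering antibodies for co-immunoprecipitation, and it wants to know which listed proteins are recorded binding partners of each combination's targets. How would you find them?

Ordinarily you would count network steps, a habit that fails when nearness is taken for risk. Synergistic combinations without warnings tend to be nearer to both cancer and toxicity genes than antagonistic, flagged ones. Propagation followed by enrichment untangles those signals better, though not for heart or nerve damage.

Our bench team, however, only wants recorded binding partners, and that is precisely what one step on this map means. So collect each target's immediate neighbors, intersect them with the liver list, and hand over the matches with their supporting evidence.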